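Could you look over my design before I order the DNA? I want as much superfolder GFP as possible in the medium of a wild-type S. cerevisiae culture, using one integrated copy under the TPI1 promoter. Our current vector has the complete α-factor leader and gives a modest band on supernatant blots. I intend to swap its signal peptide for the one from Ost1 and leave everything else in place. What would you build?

I would fuse Ost1 straight to GFP, keeping signal peptidase cleavage and deleting the pro region, Kex2 site and spacer. For this protein, the pro region mostly rescues posttranslational entry into the endoplasmic reticulum, and Ost1 already provides cotranslational entry. Your hybrid would leave that compartment faster and suits Pichia, but in your strain expect lower yield, with more sent to the vacuole by Vps10. Labs report mixed outcomes, so blot cells and medium from both versions. For any other protein, fluorescent or otherwise, test all three leaders for yield and cleavage.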